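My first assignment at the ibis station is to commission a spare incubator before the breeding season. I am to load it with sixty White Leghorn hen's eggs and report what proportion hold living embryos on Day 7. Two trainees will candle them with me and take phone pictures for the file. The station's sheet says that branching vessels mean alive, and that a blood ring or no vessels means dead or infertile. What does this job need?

The question for me is whether that sheet suits these eggs. It falls short when novices score photographs of crested ibis eggs, because it leaves out the air-cell edge, whose sharpness is a strong sign of life there. Dark, spotted shells may obscure the vessels in a photograph. Timing is another possible reason, as ibis vessels are conspicuous during only part of incubation.

My load is White Leghorn eggs at one week. Their shells are white and pass light readily, and a living chick embryo of that age has a broad, obvious web of vessels. There is no pigment to hide it, and I will be looking just when it shows well. Neither proposed cause is present, and this is the very job the poultry rule is meant for.

So the procedure is the ordinary one.

1. I will number the eggs in pencil, record the setting date and run the incubator at the standard settings for chickens, with turning on.

2. On Day 7 we will darken the room and hold each egg with its blunt end against the lamp.

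3. An egg with vessels branching out from a dark embryo will be entered as alive. One with a blood ring will be entered as dead, and one without vessels as clear, meaning infertile or lost very early.

4. A trainee will take the file picture and write the result beside the egg's number. Living eggs will go straight back on the tray, and the others will come out.

5. I will divide the living count by sixty and list the rings and clears next to that figure.

I will print the station's sheet as it stands, book the darkroom for Day 7 and send in the proportion alive that afternoon.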